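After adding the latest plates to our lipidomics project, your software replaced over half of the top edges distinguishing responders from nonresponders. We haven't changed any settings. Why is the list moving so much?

Most likely the ranking was already unstable: correlated lipids substitute for one another, so a few new samples can reshuffle nearly tied edges. To check, repeatedly drop random samples, as many as you added, and rerun.

- If turnover is similar, it is sampling noise. Merge near-duplicate lipids and keep differences that persist across about 200 subsamples.
- If removing the new plates changes much more, suspect a batch effect. Inspect pooled QCs and a PCA coloured by plate, then correct drift and check whether normalization or imputation changed the old values.
- If the QCs agree, check whether the new plates changed the responder balance or patient mix, and adjust for site or treatment.

Should individual edges keep moving, report results by lipid class.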